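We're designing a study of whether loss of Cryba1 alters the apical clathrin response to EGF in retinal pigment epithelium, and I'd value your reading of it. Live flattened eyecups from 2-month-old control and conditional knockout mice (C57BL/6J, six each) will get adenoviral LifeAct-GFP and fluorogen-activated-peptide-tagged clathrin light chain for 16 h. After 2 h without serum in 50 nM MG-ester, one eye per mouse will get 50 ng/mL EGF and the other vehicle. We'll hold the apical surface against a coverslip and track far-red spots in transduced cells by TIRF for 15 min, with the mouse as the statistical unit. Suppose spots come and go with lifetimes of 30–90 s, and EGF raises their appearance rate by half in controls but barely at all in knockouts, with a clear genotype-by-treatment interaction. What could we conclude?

The first thing I'd ask is whether the spots are clathrin, since pigmented RPE contains melanosomes that can fluoresce weakly in the far red, as well as lipofuscin. To explain your result, these granules would have to make up much of the tracked population, enter and leave the field on the timescale of coated pits, and do so more often with EGF. That seems unlikely. Two-month-old mice have little lipofuscin, activated malachite green is bright, and granules tend to persist or travel instead of brightening and vanishing in place. Extra granules in knockouts could dilute a fold change, but would not erase the absolute increase in events. Untransduced neighbouring cells will show you this background under the same conditions.

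Optical access is the more substantial concern. TIRF reaches only roughly 100–200 nm, whereas apical pits form near the bases of microvilli that can be micrometres long. You will therefore sample places where the microvilli are flattened, shortened or sparse, and Cryba1 loss could alter those places. However, your supposed result has pit-like events visible in both genotypes, and a fixed difference in the visible fraction cancels in each mouse's EGF-to-vehicle ratio. To create the interaction, EGF would have to increase visible membrane by about half in controls alone, or knockout events would have to be mostly background. Use the LifeAct footprint to express rates per contact area, and check that contact and baseline spot behaviour are comparable.

With that result, I would conclude that Cryba1 loss blunts the EGF-induced increase in clathrin structure formation at the accessible apical surface of explanted RPE. Report the absolute rates too, since an already elevated knockout baseline would suggest a ceiling. The experiment would not establish that EGFR uptake itself falls or that the crystallin acts directly on clathrin, because altered receptor abundance, polarity or actin organisation could each produce the blunted response.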